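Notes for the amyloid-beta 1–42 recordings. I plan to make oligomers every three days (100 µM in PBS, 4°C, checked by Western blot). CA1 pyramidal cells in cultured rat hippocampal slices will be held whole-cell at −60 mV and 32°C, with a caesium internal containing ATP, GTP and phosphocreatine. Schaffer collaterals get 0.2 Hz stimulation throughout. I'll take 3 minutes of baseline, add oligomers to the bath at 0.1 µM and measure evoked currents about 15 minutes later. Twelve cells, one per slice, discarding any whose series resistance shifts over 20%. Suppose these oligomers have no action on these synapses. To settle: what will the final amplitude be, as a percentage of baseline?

If the oligomers do nothing, I need something else to change the currents between baseline and about 18 minutes of recording. My first candidate is the solution they arrive in. Going from 100 µM to 0.1 µM is a thousandfold dilution, so the bath gains only 0.1% PBS. That shifts calcium, pH and osmolarity by far less than the several percent or more I would need to alter release noticeably. Even if the stock held a few percent DMSO from dissolving the peptide, the bath would contain only thousandths of a percent. I can dismiss the vehicle.

Next I wonder about rundown. Whole-cell dialysis quickly removes the ability to induce LTP, but basal AMPA currents, which dominate at −60 mV, are much more durable. With ATP, GTP and phosphocreatine in the pipette, they usually hold for half an hour or more. A three-minute baseline could catch the caesium still equilibrating, and the series resistance limit allows a little attenuation, but I would expect these to contribute roughly 5–10% at most, and not necessarily in the same direction.

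Could the stimulation itself depress the synapses? Very immature, previously unstimulated synapses can weaken even at test frequencies. However, cultured slices are spontaneously active and mature in the dish. Five seconds between pulses allows nearly complete recovery of release, and the usual LTD protocols use about 1 Hz or faster, often with depolarisation. I see no particular reason to expect a substantial decline here.

I therefore expect the final amplitude to be about 100% of baseline, with the twelve-cell mean falling roughly between 90 and 105% and individual cells scattering more widely. Interleaved PBS recordings would measure any small drift, but a fall to 60–70% would be well beyond what I expect from this protocol alone.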